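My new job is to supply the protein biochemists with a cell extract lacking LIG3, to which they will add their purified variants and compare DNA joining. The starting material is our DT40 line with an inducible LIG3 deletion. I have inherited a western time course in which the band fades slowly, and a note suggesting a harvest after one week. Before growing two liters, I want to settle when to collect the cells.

A fading band arises from whatever the antibody still binds, which could include inactive ligase or a cross-reacting protein. In induced DT40 cells, joining activity can be nearly gone by days 2 to 3 with the band still present. Apoptosis follows around day 4, so waiting a week would give me dying cells.

I will let a pilot activity series decide, sampling daily through day 5 and at day 3.5 while counting apoptotic cells. Since experience elsewhere is mixed, parallel blots will test whether our line shows this mismatch.

Crude extract will do, because its plasmid joining mostly reflects LIG3, although living cells also repair with LIG1 and LIG4. I need three hypotonic freeze-thaws, 500 mM KCl extraction, clarification, and dialysis. Each 20 µl reaction gets 0.5 µg extract, 50 ng sticky-ended linear plasmid, 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, and 1 mM each of ATP and DTT. After an hour at 25°C, I will deproteinize and measure products/(products + linear substrate) on agarose beside uninduced dilutions.

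I will harvest on the earliest healthy day when even 5 µg is inactive and about 5 ng wild-type LIG3 restores joining.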